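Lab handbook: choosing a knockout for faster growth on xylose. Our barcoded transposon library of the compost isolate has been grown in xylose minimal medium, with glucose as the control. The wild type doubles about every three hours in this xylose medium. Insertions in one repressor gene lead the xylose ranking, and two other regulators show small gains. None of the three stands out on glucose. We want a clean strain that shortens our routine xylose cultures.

1. Delete the leading repressor alone, in frame. The wild type already grows on xylose, so this score reflects an advantage over dividing competitors.
2. Leave the smaller hits for later. An immediate double deletion is warranted when the parent cannot use the substrate, because a barely growing mutant can then score enormously while still needing a second repressor removed. A three-hour doubling time rules out that stalled background.
3. Compare the deletion with the wild type in replicated xylose growth curves, because a gain in the pool needs confirming in pure culture.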